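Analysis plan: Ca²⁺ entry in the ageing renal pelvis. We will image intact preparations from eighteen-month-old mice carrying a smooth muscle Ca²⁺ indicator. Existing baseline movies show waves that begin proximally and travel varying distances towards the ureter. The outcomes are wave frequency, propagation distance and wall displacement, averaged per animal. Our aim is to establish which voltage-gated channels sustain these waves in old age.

We will compare nicardipine with isradipine across tenfold steps from 1 nM to 10 µM, alongside the T-type blocker TTA-A2 and time-matched vehicle. Either dihydropyridine alone could mislead: nicardipine may spare waves through relatively resistant Cav1.3, while isradipine may abolish them partly through T-type block. Both explanations remain untested.

Submicromolar suppression by both will support L-type dependence. Suppression by isradipine only will be reported as "isradipine-sensitive". A TTA-A2 effect will support T-type involvement without identifying isradipine's target. Persistent waves will not be taken to exclude L-type channels.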